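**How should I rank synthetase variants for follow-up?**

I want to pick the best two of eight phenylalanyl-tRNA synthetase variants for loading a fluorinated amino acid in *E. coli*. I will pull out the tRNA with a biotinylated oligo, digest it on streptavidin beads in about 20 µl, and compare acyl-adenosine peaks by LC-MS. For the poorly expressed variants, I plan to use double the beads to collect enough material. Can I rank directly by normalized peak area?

**Best answer:** You can once every variant gets the same bead mass and RNA input. In a digest that small, doubling beads that already cover the probe removes about 60% of the signal, so your plan could push a good enzyme to the bottom.

Begin with just enough rated capacity for your oligo. The loss is established only for this tRNA on one bead product, so split one preparation between that mass and double, in replicate, and adopt whichever gives more normalized signal. If peaks are faint, raise RNA input for all eight. Then rank them under those fixed conditions.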